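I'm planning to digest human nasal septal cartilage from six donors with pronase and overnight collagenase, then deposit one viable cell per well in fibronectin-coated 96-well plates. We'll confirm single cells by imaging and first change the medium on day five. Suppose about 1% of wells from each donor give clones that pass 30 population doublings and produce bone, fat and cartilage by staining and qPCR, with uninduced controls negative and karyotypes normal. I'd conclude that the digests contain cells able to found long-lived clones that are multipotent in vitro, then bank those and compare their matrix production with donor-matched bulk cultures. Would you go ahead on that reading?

The claim is that certain cells exist in the digests and can do certain things in culture. Pronase, overnight collagenase, fibronectin and growth in isolation will all favor some cells over others, so the clones may not represent the tissue. That would matter for an estimate of native progenitor frequency, but selection cannot undermine the finding that some cells found such clones.

Could a successful well differ from the rest by having two founders? A mixture of restricted cells could mimic multipotency, but imaging the deposited cells addresses that. Leaving the medium until day five means there is no selection for rapid fibronectin adhesion, but the conclusion makes no appeal to that property.

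What separates induced from uninduced cultures besides differentiation? Osteogenic medium can deposit mineral nonspecifically, so staining alone could mislead. Here qPCR agrees with staining across three lineages, and the uninduced controls are negative. Normal karyotypes also weigh against gross chromosomal change as the reason these clones outlast their neighbors.

The tested cells differ from their founders by a long history in culture. Might an ordinary chondrocyte have dedifferentiated and gained this plasticity, or might a founder have come from residual perichondrium? Either is possible, and either would trouble a claim about resident cartilage stem cells. Both, however, would still be cells in the digest able to found clones that are multipotent in vitro. Recovery from all six donors makes a peculiar preparation unlikely.

That leaves the matrix comparison. Donor matching removes differences between people, although the clones will probably have undergone more doublings than the bulk cultures, and matrix output can fall with expansion. A difference would therefore describe the banked clones and bulk cultures as produced, expansion history included. That is a useful comparison when choosing cells to make matrix, and its outcome does not affect the earlier conclusion.

Yes, with those results I would go ahead on that reading as worded, bank the clones and run the comparison.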